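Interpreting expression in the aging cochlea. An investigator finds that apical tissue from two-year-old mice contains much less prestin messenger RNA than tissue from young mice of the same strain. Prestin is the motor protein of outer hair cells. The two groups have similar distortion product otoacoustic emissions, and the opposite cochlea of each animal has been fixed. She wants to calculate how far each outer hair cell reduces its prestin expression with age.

Expression per cell requires a cell count, which emissions cannot supply. Well-hearing old mice may lack half or more of their apical outer hair cells despite nearly normal amplitudes, so cell loss could explain the entire decline.

Stain the fixed cochleae with phalloidin and myosin VI, and count outer hair cells per 100 micrometers across the region used for RNA. The base is no substitute. Divide old density by mean young density, then divide the old-to-young transcript ratio, measured per equal cochlear length, by that fraction. A result near one suggests unchanged expression per survivor.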